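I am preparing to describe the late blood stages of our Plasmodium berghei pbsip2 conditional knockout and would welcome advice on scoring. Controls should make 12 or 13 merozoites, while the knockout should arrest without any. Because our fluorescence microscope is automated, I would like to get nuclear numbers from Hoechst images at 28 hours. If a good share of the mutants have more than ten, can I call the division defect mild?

Hoechst alone would not support that description. Over a third of these arrested schizonts can have more than ten foci when only a few percent have more than ten nuclei by Giemsa. Most likely, the chromosome sets have segregated but still share nuclei that missed their last division. Giemsa may instead be running crowded nuclei together, and differences in preparation and imaging could contribute.

The essential change is to collect both measurements. Smear parallel, synchronized mutant and control cultures every two hours from about 18 to 28 hours, recording Giemsa nuclei and merozoite formation separately. Take your Hoechst images at the final point. Score both stains blind as 2–5, 6–10 or more than 10, starting with 100 schizonts per stain and condition in each of three independent experiments. Compare mutant with control within each stain, expecting some reduction even by Hoechst.

Before saying whether the last division happened, make sure the stains agree in segmented controls, then use an envelope marker or electron microscopy to see whether mutant foci share an envelope. For now, drop the word "mild" and present the two counts under their own names.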